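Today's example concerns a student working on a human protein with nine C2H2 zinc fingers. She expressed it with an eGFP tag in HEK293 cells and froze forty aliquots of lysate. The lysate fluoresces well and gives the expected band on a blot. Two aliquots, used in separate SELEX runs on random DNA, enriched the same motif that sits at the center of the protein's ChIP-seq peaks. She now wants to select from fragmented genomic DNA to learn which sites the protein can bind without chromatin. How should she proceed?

The source of a zinc-finger protein mainly affects whether you get a motif at all. When lysate and cell-free preparations both work, their sequence preferences generally agree.

That is why we normally start an untested human array in wheat germ extract. It succeeds about half the time, roughly three times as often as human lysate, although that ratio is approximate and its cause is unknown. If our student had only her fluorescence and her band, I would send her to wheat germ, because failed preparations commonly pass both checks.

But look at what else she has. This very lysate has enriched a motif twice, and an independent assay agrees. She already has what a change of source might buy, so she should use her frozen aliquots.

First, she loads anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection. She blocks the beads and plates with BSA for 15 minutes and washes them. Next, she adds the amount of lysate that worked before, captures the protein for one hour at room temperature, and washes away the unbound material.

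She then adds her adapter-ligated genomic library and lets it bind for one hour in a mild, zinc-supplemented buffer with about 140 mM KCl at pH 7. She washes extensively and amplifies the retained DNA. After each amplification, she runs one extra PCR cycle with fresh primers and nucleotides, then treats with mung bean nuclease to suppress single-stranded artifacts. The product goes into the next round with a fresh portion of protein.

Finally, she sequences the input and selected pools, maps the reads, and looks for regions enriched in replicate selections. Her known motif should be concentrated in those regions. If a second reproducible motif appears, she should follow it up, because different subsets of nine fingers can recognize different sites.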